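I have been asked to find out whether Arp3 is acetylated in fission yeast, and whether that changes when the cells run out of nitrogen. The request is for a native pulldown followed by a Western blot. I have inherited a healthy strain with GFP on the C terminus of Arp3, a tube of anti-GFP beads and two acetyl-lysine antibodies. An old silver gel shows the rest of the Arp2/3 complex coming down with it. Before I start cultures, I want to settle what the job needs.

Above all, I need to leave Arp3 untagged and pull it down through another subunit. The inherited strain is tempting, but a terminal tag can suppress acetylation, so a blank lane might only describe my construct. Healthy cells and an assembled complex tell me nothing about whether the modification survived. A shorter tag would not settle it either. GFP greatly weakens the acetyl-lysine signal of the budding yeast septin Shs1, and triple-HA apparently does too.

Here is my order of work.

1. I will tag a stable partner, perhaps ARPC5, provided that it recovers plenty of Arp3 and the fusion runs well away from it. GFP could push a small subunit right into that region, so I must choose the tag with care.
2. I will lyse fed and starved cells under native conditions and check that my washes leave the complex together.
3. I will divide each eluate between a silver stain and blots. I need to see Arp3 separate from Arp2 on a real gel, whatever their predicted masses.
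4. I will read the native Arp3 band with both antibodies, since they may recognize different sites. A blank bait band will be inconclusive, because that subunit now carries the tag.
5. I will divide the acetyl-lysine signal by the amount of Arp3 recovered, then compare conditions.
6. I will confirm the band by mass spectrometry, without assuming that any sites it finds explain the blot.

I do not know that Arp3 minds being tagged. The warning rests on unquantified blots of one protein, and a partner's tag could have effects too. Running the inherited strain alongside and comparing normalized signals will show whether it is usable later. If I only have time for one preparation, it will be the one with native Arp3.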